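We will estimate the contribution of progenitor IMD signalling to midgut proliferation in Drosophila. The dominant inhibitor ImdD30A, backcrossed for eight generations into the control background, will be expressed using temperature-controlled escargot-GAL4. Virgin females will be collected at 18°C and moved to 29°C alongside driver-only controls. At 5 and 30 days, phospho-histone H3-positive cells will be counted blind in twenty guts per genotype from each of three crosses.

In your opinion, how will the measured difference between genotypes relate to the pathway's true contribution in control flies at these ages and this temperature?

The genotype difference will match the pathway's contribution to the extent that ImdD30A blocks progenitor IMD fully and does little else. The mutation prevents the Dredd cleavage needed for Imd to recruit Diap2 and signal onward, so excess mutant protein competes with the normal adaptor. Rearing at 18°C limits developmental effects, while backcrossing and the shared shift account for background, GAL4 and temperature.

One concern is that a month of overexpression could alter stem cells independently of that block. Excess wild-type Imd can activate immune signalling and promote cell death, but the uncleavable form lacks the main activating step. Nonspecific protein burden would have to remove or arrest a substantial share of stem cells to mimic a large fall in mitoses. These cells tolerate prolonged expression of many transgenes, and nothing here points to toxicity on that scale. Progenitor counts and an independent block, such as Relish RNAi, would test the attribution.

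Incomplete inhibition would instead make the difference too small. However, escargot-GAL4 is strong at 29°C, and GAL80 repression lifts within roughly a day or two, so inhibition should be well established by day 5. The driver remains active in aged progenitors. Residual signalling may trim the effect but is unlikely to conceal most of it.

The measured difference should therefore be a reasonable estimate of the true contribution, correct in direction and approximate size, with perhaps a slight underestimate. At 5 days it will probably be small and hard to resolve, because young, unchallenged guts contain only a few mitoses. At 30 days, when bacterial load, IMD activity and proliferation have risen in controls, inhibited guts should show clearly fewer. That gap represents the cumulative contribution of progenitor IMD to mitoses per gut at 29°C, including any effect on stem-cell number as well as division rate.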